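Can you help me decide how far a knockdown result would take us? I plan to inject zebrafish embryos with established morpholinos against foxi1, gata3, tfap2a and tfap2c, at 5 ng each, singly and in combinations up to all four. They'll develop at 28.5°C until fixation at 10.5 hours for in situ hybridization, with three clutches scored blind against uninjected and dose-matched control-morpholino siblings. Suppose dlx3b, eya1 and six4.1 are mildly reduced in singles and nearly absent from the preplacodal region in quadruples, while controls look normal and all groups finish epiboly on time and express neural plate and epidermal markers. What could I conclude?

The amounts are a useful place to start. Five nanograms of morpholino is roughly 0.6 pmol, giving a few micromolar in an embryo of a few tenths of a microlitre. That is a large excess over any target transcript. Morpholinos are stable and the embryo barely grows by 10.5 hours, so they won't run out. They also block RNA directly, without shared silencing machinery for the four to saturate.

The main concern is that quadruples receive 20 ng, a substantial load that could kill or damage nonneural ectoderm and remove markers nonspecifically. To nearly erase three markers, though, that damage would have to be extensive. Your dose-matched controls tolerate the same load, and the quadruples finish epiboly on time and still express epidermal and neural plate markers. The epidermal signal is particularly helpful because it comes from the tissue that would be damaged. Normal epiboly also argues against a delay large enough to explain missing expression.

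A control morpholino can't exclude sequence-specific off-target effects, including p53 activation. However, that cell death typically becomes prominent during segmentation, after you fix, and is largely neural. Here it would have to remove the preplacodal strip early while sparing the tissues on both sides. With established morpholinos, that is unlikely. A cell-death stain or p53 co-knockdown would add support, but I wouldn't expect either to change the reading.

You could reasonably conclude that foxi1, gata3, tfap2a and tfap2c are collectively required for normal preplacodal gene expression by the end of gastrulation. Mild singles and a severe quadruple fit partly overlapping functions, and your doubles and triples will show which factors matter most and whether all four must be reduced. The result supports a specific failure to establish preplacodal identity. It wouldn't establish direct regulation of dlx3b, eya1 or six4.1, sufficiency, or the later fate of those cells.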